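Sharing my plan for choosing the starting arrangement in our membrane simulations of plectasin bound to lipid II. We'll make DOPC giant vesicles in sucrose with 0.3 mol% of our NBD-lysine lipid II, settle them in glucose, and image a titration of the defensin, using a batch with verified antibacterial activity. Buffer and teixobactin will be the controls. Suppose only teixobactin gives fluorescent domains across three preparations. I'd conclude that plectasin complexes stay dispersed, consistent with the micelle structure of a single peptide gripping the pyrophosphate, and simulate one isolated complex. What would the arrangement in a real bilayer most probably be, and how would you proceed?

Verified activity makes a dead peptide batch unlikely, and a titration across three preparations reduces the chance of an unlucky concentration or vesicle batch. Teixobactin domains would show that this lipid II can be clustered and imaged. But does that control place the same demands on the assay as plectasin?

Teixobactin grips the pyrophosphate and first sugar, with little dependence on the stem peptide, so a dye on the lysine should hardly trouble it. Plectasin is a larger, folded molecule whose contacts extend toward the stem. NBD adds bulk there and removes the lysine's positive charge, which could disturb binding or packing between complexes. The probe could thus suppress plectasin assembly while sparing the control.

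The activity test also used native lipid II in growth medium containing divalent cations, whereas sucrose and glucose supply essentially none. Plectasin has an acidic patch that could plausibly bind calcium or magnesium, changing how it sits on a membrane and meets its neighbours. Teixobactin's success says nothing about that requirement.

Even if assembly survived both changes, small oligomers or a loose surface layer could look uniform by light microscopy. Nor is the micelle structure independent support for dispersal, since a micelle offers little surface on which an extended assembly could form.

On balance, I expect plectasin and lipid II to associate into oligomers or larger patches in a real bilayer with physiological ions. Confinement to a surface strongly favours even weak contacts between complexes. I hold that prediction with moderate confidence, but I'm quite sure the proposed negative images couldn't establish isolation.

Before fixing the starting arrangement, I'd examine unlabelled lipid II in supported bilayers by atomic force microscopy, adding plectasin with and without about millimolar calcium. Meanwhile I'd build the simulation around several complexes free to associate, with divalent ions present, keeping the single complex as a reference.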